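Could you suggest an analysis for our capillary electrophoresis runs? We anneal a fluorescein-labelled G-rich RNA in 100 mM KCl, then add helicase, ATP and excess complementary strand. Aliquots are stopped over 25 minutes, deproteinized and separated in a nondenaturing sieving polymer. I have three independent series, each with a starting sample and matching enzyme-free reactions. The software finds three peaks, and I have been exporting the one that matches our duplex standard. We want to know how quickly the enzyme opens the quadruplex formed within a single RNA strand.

Export all three peaks, and measure unfolding from the shrinkage of the intramolecular quadruplex peak. In potassium, your RNA can also form an intermolecular quadruplex, which gives the same duplex when opened. It could supply all your product while the single-strand fold stays intact, in a capillary just as on a gel.

1. Assign the peaks using folded RNA alone, your duplex standard and lithium-annealed RNA, in which the intermolecular peak should diminish.
2. Correct the areas for migration time and any differences in fluorescence yield. Divide each by the total for all RNA peaks in that run.
3. Plot every fraction against time to see which loss supplies the duplex.
4. From the intramolecular fraction m, calculate U(t) = 1 − m(t)/m(0).
5. If m falls reproducibly, and further than without enzyme, fit m(t) = c + A·exp(−kt). Report the apparent rate k alongside m(0).

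If m holds steady, report no detectable intramolecular unfolding and test the enzyme on a less stable, two-tetrad quadruplex. Peak losses show only net change and miss openings that reverse before capture.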